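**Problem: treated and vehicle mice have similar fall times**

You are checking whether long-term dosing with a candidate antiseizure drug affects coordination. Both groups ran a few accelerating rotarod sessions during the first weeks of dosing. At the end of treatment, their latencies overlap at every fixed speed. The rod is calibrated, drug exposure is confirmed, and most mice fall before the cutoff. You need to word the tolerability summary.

Writing "no motor impairment" could mistake learned compensation for an unaffected animal. The early sessions were practice, and dosed mice may have gained more from them than controls did. High speeds and an unreached cutoff do not exclude this.

**Remedy:** Retrieve each animal's trial counts and ages at testing, including accelerating runs. Look through individual trials, by sex, for a passing deficit. Above all, test identically dosed, age-matched mice that have never used the rod, with their own vehicle controls. If none are available, challenge the current groups with rapid direction reversals, repeating the fixed speeds at the same stage to check for decline over time.

Impairment confined to naive animals or reversals suggests compensation, although reversals also raise difficulty. Normal performance there supports preserved coordination.

This concern is extrapolated from limited work on mutants. To verify it for your drug, randomise mice to practice or none and estimate the treatment-by-practice interaction.

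**Interim wording:** "Latencies were not detectably different in rod-experienced mice. Impairment masked by earlier training has not been excluded."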